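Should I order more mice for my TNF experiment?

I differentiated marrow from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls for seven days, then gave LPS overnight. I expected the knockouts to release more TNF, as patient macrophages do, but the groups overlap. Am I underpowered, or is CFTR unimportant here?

Switch to Cftr-null donors that carry no rescue transgene, and compare them with wild-type littermates. Macrophages from your strain make human CFTR RNA at roughly normal mouse levels despite the intestinal promoter. Both your groups therefore probably express CFTR, however many animals you buy. Functional rescue is unproven, but your overlap cannot show that CFTR is unimportant.

Before repeating the stimulation, confirm deficiency in the differentiated cells with two RT-PCR assays, one for the disrupted mouse region and one for human CFTR. Mouse primers alone would miss the transgene.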